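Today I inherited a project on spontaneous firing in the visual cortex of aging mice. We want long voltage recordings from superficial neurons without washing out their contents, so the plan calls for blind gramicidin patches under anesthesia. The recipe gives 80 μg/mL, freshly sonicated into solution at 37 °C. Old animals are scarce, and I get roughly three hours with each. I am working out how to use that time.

I must abandon any patch whose series resistance still exceeds 100 MΩ ten minutes after sealing. Gramicidin this warm, fresh and concentrated should give usable access by then, and patches that lag reportedly never get there. Granting the half hour to an hour usual in slices would burn another 20–50 minutes that could go to the next neuron. Since this is experience rather than a tested limit, I will graph resistance from every early seal in our old mice. If most miss the mark, I will remake the mixture before considering more patience.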